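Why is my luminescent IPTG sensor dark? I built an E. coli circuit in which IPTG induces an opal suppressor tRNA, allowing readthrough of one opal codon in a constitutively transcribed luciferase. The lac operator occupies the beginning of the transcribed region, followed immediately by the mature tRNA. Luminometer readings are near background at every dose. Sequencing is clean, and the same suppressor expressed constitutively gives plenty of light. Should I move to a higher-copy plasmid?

Fix the tRNA's 5′ end first. Your polymerase copies the lac operator onto every suppressor molecule. RNase P handles natural leaders, but a foreign extension can leave a tRNA completely inactive, in which case extra copies just make more inactive RNA. That risk applies whichever stop codon or detector you use.

Leave the operator where it represses, and put a self-cleaving hammerhead ribozyme after it. Hammerheads tolerate extra RNA upstream. Design the 5′ arm to complement the opening bases of your tRNA, and join the two so that the cut releases the tRNA at precisely its first nucleotide. Even a restriction site at that junction would leave unwanted bases attached. Follow the tRNA with a processable trailer and a terminator.

This rescue is established only for one lactate promoter and leucine suppressor, so verify it in your circuit. Read the original, the ribozyme version and a cleavage-dead mutant, each with and without IPTG. Inducible light from the active ribozyme alone would show that cutting is required. Borrowing a natural tRNA leader might also work, but that remains untested.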